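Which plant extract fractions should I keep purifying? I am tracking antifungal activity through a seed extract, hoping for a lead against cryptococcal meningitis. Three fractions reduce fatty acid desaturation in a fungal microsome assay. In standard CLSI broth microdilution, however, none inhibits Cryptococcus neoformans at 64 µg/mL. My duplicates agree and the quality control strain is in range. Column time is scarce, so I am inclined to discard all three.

**Best answer:** Hold on to them until you have tried them in 5% CO2. The CLSI procedure uses ambient air, which has less than a hundredth of the CO2 in the body. Cryptococcus can tolerate a desaturation inhibitor in air yet be inhibited by it under host-like CO2. Your duplicates and control strain shared the same air, so they could not warn you.

Make two identical twofold dilution plates in RPMI 1640 with 165 mM MOPS, pH 7. Leave out Tween 80 and serum, which supply fatty acids. Leftover seed oil could do the same, so make sure the fractions are defatted. From a single suspension, inoculate to 1,000 cells/mL in 200 µL wells and cover with breathable film. Give one plate air and the other 5% CO2, each for 72 hours at 35°C.

After verifying pH and control growth, score complete inhibition against each plate's own untreated wells. Calculate MIC(air)/MIC(CO2), treating a reproducible fourfold shift as real. Purify whatever is potent in CO2, and shelve fractions that fail both ways. The effect is established for very few compounds, so measure it for each fraction.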